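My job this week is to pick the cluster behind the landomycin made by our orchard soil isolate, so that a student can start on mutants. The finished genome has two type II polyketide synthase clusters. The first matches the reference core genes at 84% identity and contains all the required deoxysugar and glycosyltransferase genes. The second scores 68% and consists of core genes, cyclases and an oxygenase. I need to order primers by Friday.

I will target the first cluster, as its score suggests. Core gene rankings can mislead because they reflect ancestry more than product. Had the weaker match held the genes for landomycin's sugars, I would have proposed it as the source of the whole molecule. Here those genes sit in the best match, so both clues agree. Evidence for such predictions is limited and varies between labs, so the student should check mine by deleting that ketosynthase, confirming that landomycin disappears, and restoring production by complementation.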